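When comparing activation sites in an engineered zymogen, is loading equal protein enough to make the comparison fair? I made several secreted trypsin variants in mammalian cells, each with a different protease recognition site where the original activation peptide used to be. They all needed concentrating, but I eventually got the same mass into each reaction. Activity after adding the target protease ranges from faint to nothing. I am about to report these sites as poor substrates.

Equal mass does not guarantee equal activatable zymogen, and low yield together with low activity points toward the scaffold. Your swap removed trypsinogen's acidic propeptide. Without it, expression can drop and you may lose roughly three quarters of the activity that the very same site could deliver.

Put the whole native propeptide back between the signal peptide and each new site. Follow the site directly with mature trypsin, so that cleavage exposes its correct N-terminus, and keep any tag at the C-terminus.

Before rejecting a site, test it with and without the propeptide in parallel, reporting yield apart from activity per milligram. Few enzymes and sites have been examined this way, so that pairing is your evidence. Pick the incubation from treated and untreated time courses, and report the ratio of treated to untreated Vmax. Check processing by immunoblotting and N-terminal sequencing.

Also try other proteases found in your samples. In particular, the rebuilt variants should be expected to respond to enterokinase, which rules them out wherever it occurs.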